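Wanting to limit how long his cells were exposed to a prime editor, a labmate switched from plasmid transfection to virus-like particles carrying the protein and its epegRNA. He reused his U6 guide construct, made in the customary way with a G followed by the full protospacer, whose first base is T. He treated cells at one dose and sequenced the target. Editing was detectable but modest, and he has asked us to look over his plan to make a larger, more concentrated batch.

Before scaling up, he should rebuild the guide with a 20-nucleotide spacer. His has 21, and at some targets that extra G lowers editing by particles roughly three- to fivefold.

Success with plasmids is little reassurance, because transfected cells keep making both components and often tolerate the addition. Particles supply one small dose that soon decays. The epegRNA tends to be the scarce component, as it binds Cas9 less tightly than an ordinary guide. An overhanging G probably worsens loading and may slow target opening and nicking.

I would revise his plan as follows.

1. Clone the 20 bases directly upstream of the PAM, leaving the initial T in place. Ideally, also clone G followed by positions 2–20.
2. Inspect the finished plasmids to confirm that no software setting, overhang or vector base has restored the extra G.
3. Include silent substitutions near the edit where possible, to evade mismatch repair. If the particles use MS2 coat protein, put a single MS2 hairpin in scaffold stem-loop 2, as additional copies can hurt. Keep these features identical across variants.
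4. Make and concentrate the new particles alongside a fresh batch of the old design.
5. Apply matched particle doses in a replicated dilution series, and sequence about three days later.
6. Score correctly edited, indel-free reads as a fraction of all aligned reads. Compare doses below the plateau, where differences remain visible.

If all versions disappoint, he should give recipient cells either guide plasmid or editor plasmid a day ahead of the particles. Rescue by guide alone implicates guide supply. RT-qPCR spanning the spacer and 3′ extension, divided by particle number from a capsid ELISA, then checks loading.

The evidence covers only a few targets in cultured cells, and starting bases may differ in transcription, so his own comparison should pick the spacer.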